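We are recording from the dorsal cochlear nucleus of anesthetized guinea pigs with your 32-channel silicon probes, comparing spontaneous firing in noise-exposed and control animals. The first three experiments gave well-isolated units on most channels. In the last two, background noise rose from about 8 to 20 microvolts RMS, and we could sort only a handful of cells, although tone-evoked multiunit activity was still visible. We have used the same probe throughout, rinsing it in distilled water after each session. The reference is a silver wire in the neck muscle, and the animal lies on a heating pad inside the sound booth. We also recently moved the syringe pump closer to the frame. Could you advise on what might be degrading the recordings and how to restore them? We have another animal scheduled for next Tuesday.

My first suspect is the syringe pump, since it moved and the noise rose. Next is protein buildup on the probe, which water alone won't remove, followed by a poor reference. The surviving evoked activity suggests that noise is simply burying your units.

Before Tuesday, put the probe and reference in saline with everything in its usual position. Record while unplugging the pump at the wall, then the heating pad. Mains harmonics or regular spikes shared across channels indicate interference. If the pump is responsible, move it outside the booth on longer tubing and ground its case to the rig's common ground. Recheck once the infusion line is connected to the animal, since the fluid can conduct noise.

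Broadband noise that differs between channels points to fouling, so compare 1 kHz impedances with the supplied values. Soak only the shanks in 1% Tergazyme for about an hour, rinse thoroughly in distilled water and remeasure. Do this after every session, before tissue dries on.

If saline recordings are quiet but the animal is noisy, rechloride or replace the silver wire, check its solder joint and seat it in moist tissue near the craniotomy.

Have a spare probe ready in case impedances stay high. Common median referencing may also recover units from the last two experiments, but treat their firing rates cautiously, because poorer detection could bias your group comparison.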